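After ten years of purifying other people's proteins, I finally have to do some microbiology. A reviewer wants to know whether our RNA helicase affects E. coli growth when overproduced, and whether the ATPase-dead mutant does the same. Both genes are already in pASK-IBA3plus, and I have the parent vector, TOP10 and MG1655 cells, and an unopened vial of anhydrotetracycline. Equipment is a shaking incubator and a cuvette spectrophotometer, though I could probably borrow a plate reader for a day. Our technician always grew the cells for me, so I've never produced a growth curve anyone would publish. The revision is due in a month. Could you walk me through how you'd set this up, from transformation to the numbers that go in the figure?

Use MG1655, which is closer to wild type than TOP10. Transform in both constructs and the parent vector separately, select on 100 µg/mL ampicillin, and grow overnight cultures from single colonies in LB with ampicillin. Dissolve the anhydrotetracycline at 2 mg/mL in DMF and store it dark at −20 °C.

Plan to induce at OD600 0.5, because inducing at inoculation can slow even the empty vector strain and hide your protein's effect. Borrow the plate reader for a pilot with all three strains at 0, 10, 25, 50, 100 and 200 ng/mL, and choose the highest dose that leaves the empty vector curve unchanged.

For the figure, dilute each overnight to OD600 0.01 in 50 mL of warm LB with ampicillin in 500 mL flasks. Shake at 37 °C and 220 rpm. At OD 0.5, split into two 250 mL flasks, with inducer or solvent alone. Read at induction and every 20 minutes for four hours, then hourly to eight, diluting samples above 0.5. Save cells two hours after induction for a gel or Western to check that both proteins accumulate similarly. Do this on three days with different colonies.

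Growth soon stops being exponential, so calculate doublings as log2(OD at two hours / OD at induction), then subtract uninduced from induced for each culture. Show the curves on a log axis beside these individual differences with mean and SD, comparing strains by ANOVA with Tukey's test. Values below the empty vector's indicate inhibition.

Late induction can miss mild effects, so if nothing differs, induce at 0.1 or 0.25, provided the empty vector stays unaffected. Also try 20 to 25 °C, where helicase effects often emerge.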